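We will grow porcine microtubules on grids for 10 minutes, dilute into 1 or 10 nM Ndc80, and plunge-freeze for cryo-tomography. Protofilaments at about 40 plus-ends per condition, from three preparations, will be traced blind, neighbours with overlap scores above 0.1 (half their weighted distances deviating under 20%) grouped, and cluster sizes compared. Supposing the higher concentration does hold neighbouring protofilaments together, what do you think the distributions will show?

I first wonder whether the 0.1 cutoff could create the difference. Moving it will certainly change absolute cluster sizes, since a looser rule joins more neighbours. But the same rule applies to both conditions, and protofilaments that are held together should follow more similar paths and score higher. To erase that difference, the cutoff would have to join almost every pair or almost none, and to reverse it, the score distributions would have to cross. Neither seems likely for a criterion that accepts partial similarity. Recomputing at a few nearby values would confirm this using the same traces.

Then I consider what dilution does besides delivering Ndc80. It lowers free tubulin and encourages shortening, so the ends I see are those that survived until freezing. With matched dilution and timing, both conditions face the same challenge. Better survival at 10 nM may accompany clustering, which limits what I can say about direct bridging, but it should not hide the supposed cohesion. Any salt or glycerol from the protein stock should be negligible at nanomolar dilutions.

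Finally, the grid, blotting paper and air-water interface can take up protein, while blotting and thin ice can distort the flared ends. Protein loss would be proportionally worse at 1 nM, which would tend to preserve the contrast. Mechanical distortion would have to differ consistently between concentrations across three preparations, and I see no reason for that.

I expect the 10 nM distribution to shift toward larger clusters, with fewer isolated protofilaments and a longer tail of groups of three or more. At 1 nM, singles and pairs should be more dominant, although some clusters will occur naturally. The distributions will overlap, and mean cluster size per end should be higher at 10 nM, with correspondingly fewer separate clusters per end.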